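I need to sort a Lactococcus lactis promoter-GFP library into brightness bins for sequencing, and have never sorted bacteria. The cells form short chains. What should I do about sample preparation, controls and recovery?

Deal with the chains first, because a long chain reads as one bright event. Chains are clonal, so they mainly distort brightness. Grow the library in GM17 with selection at 30 °C to an OD600 near 0.4, wash, and resuspend in filtered PBS. Allow about an hour with air for GFP to mature, then vortex hard for a minute or two and check by microscopy. If chains persist, try brief, mild sonication and check survival. Dilute to a few million cells per mL and strain.

Bring buffer alone, a promoterless strain, and known weak and strong promoters. Ask for a 70 µm nozzle, logarithmic scales and a side scatter trigger. Gate tightly on low scatter and pulse width, then sort four to six bins in purity mode at a few thousand events per second. Rehearse with a bright and dark mixture, plating 100 events to measure recovery.

Aim for about 100 cells per variant overall, collected into GM17. Allow an hour before adding antibiotic, then grow only until you have enough DNA, since longer outgrowth skews abundance. Freeze glycerol stocks, and use lysozyme or bead beating for extraction.

Sequence the unsorted library too, and record each bin's cell count, population fraction and median fluorescence, which you need to convert reads into expression.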